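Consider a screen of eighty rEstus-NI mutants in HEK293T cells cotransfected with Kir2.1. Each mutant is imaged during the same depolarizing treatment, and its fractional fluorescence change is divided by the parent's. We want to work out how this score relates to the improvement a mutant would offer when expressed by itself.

Let R be a sensor's response alone and L the fraction lost with the channel present. The measured response is R(1 − L), giving:

Score = [R(mutant)/R(parent)] × [1 − L(mutant)]/[1 − L(parent)].

The score equals the desired ratio only when both losses match. Kir2.1 breaks this condition. It reduces amplitude and shifts the midpoint positive, probably by contacting the voltage-sensing domain, and the loss depends on both mutation and channel abundance. Since the parent loses about half, a fully resistant mutant would score about two without being any better alone. Perfect voltage control would leave this factor intact, because suppression requires no current.

The remedy is to bring every L close to zero. Substitute Kir2.2 and titrate it against resting potential. Record clamped curves from −120 to +80 mV for the parent and several mutants, normalized at −120 mV. With ΔF = F(−120) − F(+80), estimate L = 1 − ΔF(with channel)/ΔF(alone). If losses and midpoint shifts are minor and the order is preserved, the second factor approaches one and the score becomes useful.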